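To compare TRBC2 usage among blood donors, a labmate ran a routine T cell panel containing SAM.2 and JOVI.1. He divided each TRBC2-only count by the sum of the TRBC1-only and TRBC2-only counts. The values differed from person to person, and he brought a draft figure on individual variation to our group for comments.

His spread could reflect staining. SAM.2 can miss a donor-dependent share of TRBC2+ cells, which his normalization cannot restore. Results vary between laboratories, so he should check healthy αβ T cells for two distinct clusters and at most about 3% double negatives. Failing that, he should validate another clone, such as JX1.1, alongside JOVI.1, then divide by all αβ T cells. The TRBC1-negative fraction is a fallback only for healthy cells with two clean peaks. Patient samples can contain spurious TRBC1-dim subsets or tumors lacking both chains.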